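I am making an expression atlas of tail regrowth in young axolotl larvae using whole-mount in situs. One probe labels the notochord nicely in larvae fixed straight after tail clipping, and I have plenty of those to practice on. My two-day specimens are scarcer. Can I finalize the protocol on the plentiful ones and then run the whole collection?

A notochord admits reagents readily while cut open and poorly once skin covers the wound. Optimizing on fresh clips could therefore leave false blanks in your atlas, so spend some two-day larvae on the pilot. Try proteinase K for 15 minutes, washes of 10 minutes each in PBS with 0.2% Tween, and BM Purple plus levamisole for around 24 hours. Those are Xenopus timings, so check that your axolotl tissue stays intact and sense controls stay pale. Adopt the conditions that reveal the covered notochord, even if fresh clips overstain.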